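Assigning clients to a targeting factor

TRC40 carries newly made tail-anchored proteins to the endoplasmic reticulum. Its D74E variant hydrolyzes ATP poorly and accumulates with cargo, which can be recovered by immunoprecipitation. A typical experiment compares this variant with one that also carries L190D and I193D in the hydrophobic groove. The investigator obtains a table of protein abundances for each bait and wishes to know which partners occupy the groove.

Test groove mutants of both charges before calling any partner groove-independent, and predict the exceptions from transmembrane residues. A charged substitution creates a new surface with its own preferences. L190D/I193D loses ordinary clients such as emerin, yet retains or enriches golgins with a central transmembrane histidine. Using it as a blank can therefore subtract real clients.

First, examine each candidate's segment. An average Kyte–Doolittle hydropathy around or above the Sec61β value of 2.05 favors trapping, with exceptions on both sides. Mark central histidines separately. Pathway redundancy is a poor predictor, because needing a carrier and binding it are different properties. Sec61β reaches its membrane without the pathway, but its trapping requires the groove.

Second, express empty vector, wild type, D74E, D74E/L190D/I193D and D74E/L190K/I193K. Immunoprecipitate from ultracentrifuged cytosol, omitting detergent and crosslinker.

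Third, normalize each client to its bait and compare with D74E in both directions. Verify by blotting, as real losses may appear only about twofold by mass spectrometry.

Fourth, interpret the pair of mutants.

| Aspartate mutant | Lysine mutant | Suggested reading |
|---|---|---|
| Lost | Either outcome | Ordinary groove binding |
| Retained or enriched | Lost | Charge-sensitive groove binding |
| Retained or enriched | Retained or enriched | Another mode, possibly chaperoning |

Fifth, use immunofluorescence. Trapped clients appear diffuse, and a cytosolic pool washes out with digitonin. The aspartates should at least partly restore an ordinary client's localization, whereas a retained client may stay diffuse.

Finally, measure client levels after depleting TRC40 and WRB together. A trapped protein that does not decline probably has backup routes. An untrapped protein that declines may be affected indirectly or have little precursor.

Attraction between histidine and the aspartate patch remains a hypothesis, drawn from a few related golgins with overexpressed bait. Mutating the histidine tests it. Extension to lysine or arginine in clients is untested, and co-purification alone does not establish a targeting intermediate.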